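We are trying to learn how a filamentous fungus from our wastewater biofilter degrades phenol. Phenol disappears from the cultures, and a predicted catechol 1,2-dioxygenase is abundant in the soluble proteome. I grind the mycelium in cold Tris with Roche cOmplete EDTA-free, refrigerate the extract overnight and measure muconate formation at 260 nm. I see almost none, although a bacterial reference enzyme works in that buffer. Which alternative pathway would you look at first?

I would keep the present pathway under consideration and test your extraction first. That inhibitor mixture can cut a yeast catechol dioxygenase to less than a tenth of its normal rate, and a day's refrigeration can roughly halve crude activity. We cannot assume your fungus behaves like that one enzyme, but your bacterial reference may have a different tolerance and does not vindicate the buffer.

Harvest fresh phenol-grown mycelium and disrupt two equal portions cold, near pH 7.5, one with the tablet and one without. Avoid EDTA and liquid nitrogen, since freezing may also inactivate the enzyme. Assay at once with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, using blanks lacking extract or substrate.

Then give part of the tablet-free extract your normal inhibitor dose for the same exposure, holding an untreated aliquot beside it to account for ageing. If leaving the tablet out reveals activity and putting it back lowers it, your negative was interference. Should proteolysis become evident, try inhibitors individually. Turn to iron loading or other pathways if the fresh, untreated extract is also inactive.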